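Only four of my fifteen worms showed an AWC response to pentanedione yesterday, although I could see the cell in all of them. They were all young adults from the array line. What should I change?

First check which AWC you are recording. Dilute 2,3-pentanedione is detected mainly by AWC-OFF, and that identity falls randomly on the left or right. If your promoter labels both cells and you image whichever is nearer, you will pick the wrong one about half the time. If it is str-2, you are labeling only AWC-ON and need another line. Arrays are also mosaic, so the one visible cell may be the wrong one.

The quickest test is to give each worm pentanedione followed by isoamyl alcohol at 1:10,000, which both cells detect. Record both AWCs where possible, refocusing between trials. A cell that responds only to isoamyl alcohol points to identity or pentanedione dose, while failure with both points to feeding state, delivery or the animal's health.

After identity, I would check these in order:

- The worms may be too recently fed. Straight off food, AWC can show no removal response, even to stronger odor. This varies between labs and may not hold for pentanedione, so check separate worms after 0, 15, 30, 60 and 120 minutes on a food-free plate. Pick L4s the day before onto well-fed plates and keep time off food at the shortest reliable interval, counting time in the chip.
- The stimulus may be too weak or stale. Make it fresh in capped glass and try dilutions of 1:10,000,000, 1:100,000 and 1:10,000, in that order. Apply it for 30 to 60 seconds and record for at least 30 seconds afterward, because calcium rises on removal.
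- The odor may not be reaching or clearing the nose. Check switching with dye while a worm is loaded, clear any bubbles, and replace the buffer reservoir and tubing if they could be contaminated.
- Expression may be too high. Choose moderately bright cells, avoid saturated pixels, and keep the blue light low, with a minute of adaptation before the trial.

Before repeating, sort yesterday's worms by recording order, time off food and brightness. Responders clustered early suggest a solution or flow problem, those off food longest suggest feeding state, and scattered ones fit cell identity.

If it remains patchy, move to an integrated line with a red srsx-3 marker to identify AWC-OFF. Keep reporting the fraction responding alongside amplitude, using the positive control to decide exclusions.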